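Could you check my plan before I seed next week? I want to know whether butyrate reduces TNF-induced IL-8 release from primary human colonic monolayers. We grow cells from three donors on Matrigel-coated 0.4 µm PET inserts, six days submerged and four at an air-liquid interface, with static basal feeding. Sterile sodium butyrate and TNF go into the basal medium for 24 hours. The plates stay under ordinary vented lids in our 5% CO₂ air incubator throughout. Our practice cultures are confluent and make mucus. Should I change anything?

A hasty result could credit butyrate with calming the epithelium when it had merely left fewer cells to secrete IL-8, so measure coverage alongside the cytokine. Your inserts can stay as they are.

Matrigel-coated 0.4 µm PET becomes unreliable when the apical side of an air-liquid culture is made anaerobic, especially with bacteria present. Those experiments call for 8 µm PET carrying an anchored, dried collagen film. Your plates have vented lids in an air incubator, so the apical surface remains oxygenated, and the standard membrane suits that condition.

Proceed as follows.

1. Coat and seed as usual, and confirm confluence before removing the apical medium on day six.
2. During the air-liquid phase, supply 33 ng/mL vasoactive intestinal peptide and Wnt/R-spondin/noggin medium titrated to 20 ng/mL Wnt-3a. Withdrawing growth factors thickens mucus at the expense of viability.
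3. Within each donor, randomly assign at least three inserts each to vehicle, butyrate, TNF, and both compounds. Match medium volume and pH.
4. After 24 hours, collect the basal medium, spin out debris, and freeze aliquots.
5. Stain for dead and total nuclei, and image each entire membrane. Detached cells escape the nuclear count, so record the covered area too.
6. Measure IL-8 by ELISA, diluting samples into the range of the standard curve.
7. Average the replicate inserts, then calculate each donor's ratio of IL-8 with both compounds to IL-8 with TNF alone. Compare butyrate with vehicle to see whether resting secretion also shifts.

Show all three donors individually, since they are your biological replicates. If TNF raises IL-8 and butyrate consistently lowers that response while coverage and viability hold, you can read the result as reduced secretion.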